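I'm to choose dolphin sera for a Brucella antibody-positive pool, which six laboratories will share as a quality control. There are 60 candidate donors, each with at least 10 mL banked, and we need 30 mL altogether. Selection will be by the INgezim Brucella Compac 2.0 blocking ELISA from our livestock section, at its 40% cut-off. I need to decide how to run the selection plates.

Using up precious serum would be most people's first fear, but a few wells will hardly dent 10 mL.

More troubling is that I'm selecting on the ability to suppress a signal, by a standard developed in other animals. Selection like that collects everything that suppresses, whether or not it contains what I want, and a new sample type may offer plenty of impostors.

Mine would be unexposed dolphins whose concentrated serum holds off the kit's antibody, probably nonspecifically or by cross-reaction. If fifty donors are truly negative, the livestock dilutions would admit about a dozen at 1:5, or three or four at 1:10. They would water down the real antibody, and six laboratories might blame their technique for a feeble control.

I'll select at 1:20, with 95 µL diluent and 5 µL serum per well, and the cut-off left at 40%. That should exclude the false positives without sacrificing infected donors, as 1:40 begins to do. The setting isn't independently confirmed, so I'll first run established negatives and culture-positive sera in duplicate at all four dilutions. If 1:20 separates them, I'll pool only donors that are positive there, and state the provisional dilution on the accompanying sheet.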